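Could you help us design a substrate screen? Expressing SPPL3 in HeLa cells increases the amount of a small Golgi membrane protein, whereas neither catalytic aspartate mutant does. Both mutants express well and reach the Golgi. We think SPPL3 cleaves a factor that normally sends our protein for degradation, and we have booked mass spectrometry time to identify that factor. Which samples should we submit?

First establish that there is a cleavage event to find. Catalytic aspartates can also help bind and protect an uncleaved partner. If SPPL3 shelters your protein that way, both mutants could fail despite normal expression and localization, and your screen would return substrates unrelated to the increase.

1. Make several substitutions in the conserved PAL motif, leaving both aspartates intact. Keep one that expresses normally, reaches the Golgi and shows no cleavage of a known substrate such as GnT-V.

2. Co-express your protein with vector, wild type, each aspartate mutant and the PAL mutant. Include a cleavage-competent mutant altered near an aspartate to control for local disturbance. Assay cleavage for every construct.

3. From normalized protein levels, calculate the retained effect, R = (mutant − vector)/(wild type − vector), with a confidence interval across replicates. A nonsignificant difference from wild type does not show equivalence.

4. Measure binding by co-immunoprecipitation, correcting for target recovered, with a related Golgi-localized protease as a specificity control.

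5. Check mRNA and, ideally, turnover before calling the increase stabilization.

Let those results decide the booking. If all inactive mutants lose the effect but still bind, proteolysis is favored, so submit vector, wild-type and PAL-mutant samples. If all lose binding as well, the screen's premise remains unproven.

If any inactive mutant gives R near one, cleavage is unnecessary and I would drop this screen. Retention by the PAL mutant, with loss of both effect and binding by the aspartate mutants, points to protection at the active site. Follow that up by testing whether your protein blocks substrate cleavage by SPPL3 but not by its relative. Then examine endogenous proteins in knockouts of each partner, since overexpression effects may not matter physiologically.

The precedent is one protease and partner, without a structure, and PAL substitutions could disturb binding in your pair. That makes step 4 essential.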